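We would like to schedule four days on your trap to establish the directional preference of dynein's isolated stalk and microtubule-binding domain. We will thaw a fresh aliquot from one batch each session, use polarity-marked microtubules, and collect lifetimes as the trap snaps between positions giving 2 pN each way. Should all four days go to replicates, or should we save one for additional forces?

Protein ageing is the usual scheduling worry, but fresh aliquots take care of it.

What all four days share is a near-instant rise in load. When the manner of reaching a condition influences the response, every repeat inherits that influence, and consistency between days cannot expose it.

For this fragment, snapping the trap raises forward release rates, possibly because the loading spike disturbs the bond. You could spend the booking reproducing an asymmetry that vanishes with slow pulling, and extra plateau forces wouldn't warn you.

Give the first three days to slow ramps, since jump lifetimes alone cannot establish the protein's own preference. We would sweep the stage at 225 nm/s under a fixed 0.025 pN/nm trap, retaining attachments that start at zero force. Begin with the complete nucleotide-free motor domain as a positive control, then replicate the fragment. Use day four for jumps on the same batch, overlay the release rates for each direction, and report any mismatch as protocol dependence.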